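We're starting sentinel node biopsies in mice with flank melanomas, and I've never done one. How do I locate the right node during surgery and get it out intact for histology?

Inject blue dye beside the tumour and follow the stained lymphatic to the first node it enters. That is usually the inguinal node, but flank skin can also drain to the axillary or brachial nodes, so map each mouse.

With the mouse under isoflurane on a warm pad, give analgesia, then clip and prep from groin to armpit. Using a 30G needle, inject 10 to 20 µl of sterile 1% Evans blue intradermally, divided around the tumour edge. Start looking after five to ten minutes, since longer waits let dye reach downstream nodes. Patent blue also works but clears sooner, and indocyanine green is better if you have a near-infrared camera and want to see the route before cutting.

Under a dissecting scope, make a 5 to 10 mm skin incision over the inguinal fat pad, clear of the tumour. The node lies at the Y-shaped junction of vessels in the fat. If a blue channel runs directly from the tumour towards the armpit, its node is a sentinel too. The brachial lies behind the triceps, and the axillary is under the pectoral muscle, close to a large vein that tears easily.

Hold the fat beside the node, never the node itself, because crushing damages the subcapsular sinus where early metastases sit. Bluntly free it with a small cuff of fat, and control bleeding with pressure or a fine tie, saving cautery until it's out. Close with sutures or clips and continue analgesia according to your protocol.

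Fix in 10% neutral buffered formalin for about 24 hours, between biopsy sponges so it isn't lost. Ask for sections at several levels, with SOX10 and a red chromogen, since pigment alone may just be melanin in macrophages.

Practise on a couple of cadavers first. If you're unsure whether you've got node or fat, drop it in saline, where a trimmed node sinks and fat floats.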